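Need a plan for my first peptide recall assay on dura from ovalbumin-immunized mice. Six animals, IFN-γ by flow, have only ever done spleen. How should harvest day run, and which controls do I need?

Unlike spleen, stimulate dura whole and digest afterwards, since the cells may survive better (check on spare duras first). Pool in pairs initially, because antigen-specific cells will be scarce.

Perfuse, peel into cold medium, and assign two pairs to peptide and one to vehicle as a pilot. Use 1 µg/mL OVA 257-264 for CD8 cells or 10 µg/mL OVA 323-339 for CD4 cells. Intact dura supplies its own presenters. Add brefeldin A after one hour and incubate five more. Digest for 30 minutes at 37°C with 2.5 mg/mL collagenase D and 0.1 mg/mL DNase I, keeping brefeldin A present. Strain, wash, then stain with viability dye and your panel. Acquire everything.

Vehicle wells set your background. Use immunized spleen for peptide-positive, PMA/ionomycin and fluorescence-minus-one controls, and include adjuvant-only dura if available. Fixed cells can wait overnight in the fridge.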